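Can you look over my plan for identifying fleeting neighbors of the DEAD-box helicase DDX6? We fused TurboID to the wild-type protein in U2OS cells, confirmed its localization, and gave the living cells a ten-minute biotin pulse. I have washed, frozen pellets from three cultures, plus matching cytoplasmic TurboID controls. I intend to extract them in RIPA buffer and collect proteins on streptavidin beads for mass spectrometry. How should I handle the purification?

Extract thoroughly in RIPA and wash stringently, as you would for any TurboID sample. Helicase partners can escape during a native immunoprecipitation because ATP turnover releases them, which is why such experiments warrant testing EDTA and nucleotide conditions. Your proteins were covalently biotinylated before lysis. They will bind streptavidin whether or not DDX6 still holds them, so nothing needs stalling.

Add protease inhibitors, clear the extracts and match their protein amounts. Check labeling on a streptavidin blot, then incubate with beads overnight at 4°C. Wash twice with RIPA, once with 1 M potassium chloride, briefly with 0.1 M sodium carbonate, briefly with 2 M urea in 10 mM Tris at pH 8, and twice more with RIPA. Rinse away detergent before digesting on the beads.

Process the controls alongside, and rank proteins by consistent enrichment over cytoplasmic TurboID. Those proteins were near DDX6 in the cell, so any claim of direct binding will need a separate test.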